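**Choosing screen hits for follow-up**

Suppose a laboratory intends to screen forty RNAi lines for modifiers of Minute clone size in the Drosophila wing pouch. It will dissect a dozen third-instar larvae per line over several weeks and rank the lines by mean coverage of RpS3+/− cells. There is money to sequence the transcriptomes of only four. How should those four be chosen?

A ranking of pooled means partly ranks the sex ratios of the samples. Minute cells cover less of the pouch in males, and a dozen larvae can easily be lopsided. Female-rich samples drift towards the apparent suppressors and male-rich ones towards the apparent enhancers. Slower relative growth of male Minute cells is the most plausible source of the gap.

Before screening, compare about 15 larvae of each sex for the control and a few lines, using one heat shock and taking both sexes from each vial. The first remedy to try for a gap is to screen a single sex. Because batches also differ, calculate each line's score as its mean coverage minus that of same-sex controls from its own batch.

Retest the leading lines within each sex. Measure apoptosis at clone borders as well, remembering that a coverage ranking can overlook lines that reduce death without increasing area.

The sequencing money should go to the four lines with the largest effects that reproduce against controls matched for sex and batch.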